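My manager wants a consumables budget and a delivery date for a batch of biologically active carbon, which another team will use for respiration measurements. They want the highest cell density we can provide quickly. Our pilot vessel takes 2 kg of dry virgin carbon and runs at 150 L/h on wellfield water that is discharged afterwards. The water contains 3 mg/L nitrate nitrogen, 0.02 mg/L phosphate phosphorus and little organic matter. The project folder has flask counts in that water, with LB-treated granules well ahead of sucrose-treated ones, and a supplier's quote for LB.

The obvious move is to scale up the flask winner and order LB, but that would carry the flasks' mineral shortage into a plan for a vessel that may have none. I have to settle the substrate before I can price anything.

First I need the total delivered per gram, which is concentration × flow × time ÷ dry mass. Eight days at 150 L/h is 28,800 L, or 14.4 L per gram. That carries about 43 mg nitrogen and 0.29 mg phosphorus.

Next comes demand. Taking molar C:N:P as 100:10:1, my intended 10 mg of substrate carbon per gram needs around 1.2 mg nitrogen and 0.26 mg phosphorus. Phosphorus is close, but the estimate assumes complete consumption and probably runs high. The water should suffice. Sucrose, which stays on the carbon while minerals arrive, could then yield several times the biofilm of LB. Glucose desorbs too easily and acetate adsorbs too weakly to be alternatives.

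I will budget for 48 g of sucrose in 100 L of sterile water, mixed with the carbon for 24 hours at room temperature. I also need dissolved organic carbon analyses before and after, so that concentration drop × volume ÷ dry mass confirms the load. Then we rinse briefly, pack and run once-through, with the well water as inoculum. I will not allow recirculation to save water, because it would undo my supply calculation.

The ranking has a narrow evidence base of one groundwater, so I will first run small sucrose, LB and unloaded columns at the same flow per gram. An unloaded column will also accompany the real batch. All samples get identical sonication and flow cytometry, reported per dry gram.

Delivery goes in for about day eight of flow, adjusted by those small columns. I will warn the team that this biofilm is less diverse and usually sparser than a mature filter's, and that waiting longer loses biomass.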